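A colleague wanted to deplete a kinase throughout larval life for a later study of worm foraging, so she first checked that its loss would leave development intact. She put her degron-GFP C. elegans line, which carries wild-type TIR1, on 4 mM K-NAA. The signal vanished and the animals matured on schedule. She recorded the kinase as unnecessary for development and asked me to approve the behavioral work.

Repeat the check on 4 mM IAA before accepting that conclusion. The same target can allow growth on one auxin and cause arrest on the other, and vanishing GFP does not reveal which will have the greater effect. Run IAA beside matched ethanol plates and 4 mM K-NAA beside plain plates, with the TIR1-only parent on all four. Follow the animals for four days and examine adult gonads. If either compound reproducibly arrests them while controls stay healthy, development needs the kinase. I would approve once both give normal development with verified depletion.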